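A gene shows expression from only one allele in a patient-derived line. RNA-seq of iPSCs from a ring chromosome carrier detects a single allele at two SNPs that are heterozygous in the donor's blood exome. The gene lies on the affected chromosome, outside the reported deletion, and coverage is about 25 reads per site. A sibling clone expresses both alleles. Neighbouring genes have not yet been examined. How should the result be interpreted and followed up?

The likeliest explanation is that this clone has only one allele left in its DNA. Rings can break during division and lose segments well outside the donor's reported deletion, even while a sibling clone stays intact. The whole ring can also be lost, sometimes with duplication of the normal homologue (uniparental isodisomy). Sampling error is very unlikely at 25 independent reads per site.

Start with the existing RNA-seq, plotting allele fractions along the chromosome at all sites heterozygous in blood, in both clones. Chromosome-wide loss of one haplotype points to loss of the ring or most of its content. One or more blocks anywhere along it suggest further deletion, or possibly silencing if near the breakpoint, while a single affected gene suggests local regulation or a small deletion.

Then Sanger sequence both SNPs in genomic DNA from the clone, ideally from the same harvest as the RNA. If an allele is missing or reduced, a SNP array will distinguish isodisomy from deletion or monosomy. Add a count of about 30 metaphases to establish ring status, remembering that an isodisomic clone has a normal-looking karyotype. A ring in every metaphase does not exclude large losses, since banding resolves ring content poorly and samples only dividing cells, so take dosage from the matched array.

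If the DNA remains evenly heterozygous, confirm the imbalance in cDNA, then consider clonal monoallelic expression, imprinting that has eroded in the sibling, or an acquired variant causing nonsense-mediated decay. Promoter methylation and sequencing of the gene help separate these.

Check the sibling by array and karyotype too. If it retains the donor's ring unchanged and this clone has corrected itself, the two make a useful near-isogenic pair, subject to any imprinted genes on that chromosome.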